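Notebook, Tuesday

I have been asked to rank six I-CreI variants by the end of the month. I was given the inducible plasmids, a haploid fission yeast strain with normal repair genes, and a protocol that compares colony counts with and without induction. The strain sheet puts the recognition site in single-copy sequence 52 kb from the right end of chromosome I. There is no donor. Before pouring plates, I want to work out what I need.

The protocol assumes that a cut kills, so I need to see what lies beyond this site. If nothing there is essential, a cell could shed the tip, degrade inward to a repeat and recombine to gain a new end. That can bridge about 20 kb, so single-copy flanks do not reassure me. All six enzymes might cut well and look dead.

I will search inward to the first essential gene for repeats shared with other ends. Rescue is only an inference for this arm, so I will also pilot active and inactive enzymes, comparing plating with early qPCR across the site, normalized to an uncut locus.

If cut cells plate normally, I would prefer to move the site to lys1. With little time, I may instead add a distal marker, induce without selecting for it, recover on noninducing medium and replica-plate. My score would be the fraction losing the marker minus uninduced background. I must exclude silencing by PCR and check the ranking against measured cutting. If the top variants tie, I will shorten induction.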